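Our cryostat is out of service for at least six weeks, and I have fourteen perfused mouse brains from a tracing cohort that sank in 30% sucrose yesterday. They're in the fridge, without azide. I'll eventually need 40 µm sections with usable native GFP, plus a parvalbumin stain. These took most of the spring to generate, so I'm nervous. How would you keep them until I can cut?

I'd freeze them now and store them at −80 °C. Having just sunk, they are at the ideal stage, and both native GFP and parvalbumin staining should keep well for months. A day in the fridge without azide is no problem.

1. Label the molds and bags first, and nick one hemisphere away from your regions of interest if side matters.
2. Blot off surface sucrose, settle each brain in OCT for about ten minutes, and orient it in its mold without bubbles. Mark the rostral end.
3. Chill isopentane with dry ice to about −40 to −50 °C in a hood. Hold the mold partly immersed until the block is fully opaque. Powdered dry ice also works, but direct liquid nitrogen can crack the tissue.
4. Leave the blocks on dry ice while the isopentane evaporates, then wrap them tightly in foil and seal them in airtight bags, since drying is the main storage risk.
5. Store them away from the freezer door, ideally in two alarmed freezers with experimental groups split between them.
6. Before cutting, allow 30 to 60 minutes in the cryostat at about −20 °C. Collect the 40 µm sections into PBS and stain them free-floating, protected from light, with a red or far-red secondary.

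Freeze a spare or your least valuable brain first and check for cracks before doing the rest. Avoid thawing and refreezing.

If you lack reliable −80 °C space, fresh 30% sucrose in PBS with 0.02 to 0.05% sodium azide, at 4 °C in the dark, is reasonable for six to eight weeks. Don't return them to fixative, which can dim GFP and mask epitopes.

A neighbor's freezing sliding microtome would also cut these very well now, and the sections would keep at −20 °C in ethylene glycol cryoprotectant.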